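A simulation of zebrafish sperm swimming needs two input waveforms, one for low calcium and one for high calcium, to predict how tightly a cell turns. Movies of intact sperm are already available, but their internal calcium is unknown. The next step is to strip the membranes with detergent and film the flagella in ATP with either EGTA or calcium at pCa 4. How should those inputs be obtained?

Each waveform requires a beating cell, so available waveforms = cells observed × fraction beating. Raising ATP increases frequency but shrinks that fraction, especially at pCa 4, where 150–200 µM can stop everything. The simulation needs both conditions at matching ATP, so calcium sets the limit, and success in EGTA cannot reveal it.

Therefore, test 50, 100, 150 and 200 µM ATP in both solutions, keeping ADP at 50 µM to reduce frequency variation. Use whichever level gives the most steadily beating cells in calcium. The cutoff is thinly documented, so trust your own counts.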